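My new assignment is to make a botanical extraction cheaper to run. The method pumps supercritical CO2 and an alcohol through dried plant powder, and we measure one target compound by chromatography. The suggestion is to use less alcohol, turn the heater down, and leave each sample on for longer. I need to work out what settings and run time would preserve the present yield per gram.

It is tempting to treat this as a question of speed, with every setting heading for the same total. But less modifier or less heat can lower the level where yield stops rising. That happens with faradiol esters from marigold, where doubling a half-hour run adds roughly a tenth and leaves the shortfall. On the other hand, moringa oil keeps accumulating at lower pressure after a high-pressure run has levelled off. Results differ between labs too, so I need the mild setting's own curve on our powder.

First, I'll use one well-mixed batch at our normal grind and moisture. I can start with 1 g of powder and 1 g of diatomaceous earth in a 5 mL vessel, at 15 MPa and 3 mL/min total flow.

Second, I'll cross the present and proposed alcohol levels with the present and proposed temperatures. I need all four combinations because the penalty for cutting modifier can depend on temperature.

Third, I'll collect timed fractions for 60 minutes, or twice our usual run if that is longer. A single final vial would hide whether extraction was still going on.

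Fourth, I'll convert each fraction to mass with a proper calibration, especially if we use light-scattering detection, which is nonlinear. Then I'll plot cumulative yield per gram.

Fifth, and most important, I'll read the tail of each mild curve. A flat tail below our present yield calls for stronger conditions. With a rising tail, I'll set the measured late yield against the extra time and solvent.

Finally, I'll re-extract the residue from any low, flat run at our present settings to see what it left. The matrix might be limiting release, or diffusion might need many hours, but I can choose a practical run without settling that.

I'll recommend the cheapest combination whose measured curve reaches our present yield, counting instrument time, and set the timer for the point where that curve flattens.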